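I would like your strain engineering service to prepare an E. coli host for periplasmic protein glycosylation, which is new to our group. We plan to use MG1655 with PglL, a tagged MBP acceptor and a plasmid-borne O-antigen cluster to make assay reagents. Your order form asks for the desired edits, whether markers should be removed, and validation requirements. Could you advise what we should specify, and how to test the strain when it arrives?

Specify a clean waaL deletion, which stops O-antigen being diverted onto LPS, with markers removed and helper plasmids cured. Keep wecA, which initiates many O-antigens. MG1655 makes no O-antigen, but its O16 remnants can hinder glycosylation in some systems. Send us your cluster details so we can assess deleting them, as some clusters borrow those genes. Deleting malE is useful if you will purify on amylose.

For validation, request junction sequencing, confirmed antibiotic sensitivity and ideally whole-genome sequencing, plus the parent strain.

On arrival, freeze stocks and introduce the glycan plasmid into both strains. Silver-stained LPS should show a ladder only in the parent. Then add PglL and MBP carrying a signal peptide and PglL acceptor sequence, and induce overnight at 30 °C. Tag and glycan blots should show a ladder above MBP that disappears without PglL. If most MBP remains unmodified on an unsaturated tag blot, ask us to delete wbbH through wbbL, then compare both hosts.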